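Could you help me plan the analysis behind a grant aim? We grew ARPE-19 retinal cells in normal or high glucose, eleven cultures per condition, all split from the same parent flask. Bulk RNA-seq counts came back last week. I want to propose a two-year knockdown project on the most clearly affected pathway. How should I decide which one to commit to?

First make sure the winner is real. Sister cultures often have low dispersion, which gives abundant changed genes outsized signal-to-noise scores. Sample-permuting gene-set enrichment analysis (GSEA) loses those scores in its null and flags unremarkable pathways, even with eleven replicates.

Check dispersion with edgeR, where 0.01 or less signals danger. Then plot score spread against mean count, 1,000 genes per bin. Should it keep expanding above a few tens of reads, use preranked GSEA with all expressed genes, signed scores, classic weighting and gene-set permutation. Verify your candidate with camera, since correlated genes inflate preranked significance.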